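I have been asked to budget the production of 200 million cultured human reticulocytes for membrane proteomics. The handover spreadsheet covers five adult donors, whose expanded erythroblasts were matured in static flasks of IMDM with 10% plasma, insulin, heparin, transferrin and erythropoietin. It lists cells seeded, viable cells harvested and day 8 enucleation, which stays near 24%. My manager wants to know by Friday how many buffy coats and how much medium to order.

Reticulocyte yield depends on the basal medium as well as on the cells. IMDM has nutrient and salt levels unlike those of blood, and 10% plasma does not make up for that. With human plasma-like medium (HPLM), I would expect roughly double the day 8 enucleation and more cells. Scaling up this spreadsheet could therefore mean buying twice the starting material we need.

I need a pilot before committing to the order.

1. I will split erythroblasts from at least three donors between IMDM and HPLM, keeping density, supplements and feeding identical.
2. Both will receive 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL erythropoietin. That is enough in HPLM, so insulin and heparin can go. I won't economize further on serum, which supplies cholesterol, because enucleation drops below 2%.
3. I will refresh on days 3 and 6. Erythropoietin is needed for only the first three days, while serum and transferrin must stay through day 6.
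4. I will harvest on day 8, count viable cells without the extruded nuclei under about 7 µm, and score the CD235a-positive, DRAQ5-negative fraction, checking it on cytospins.
5. I will calculate yield as viable count × enucleated fraction ÷ cells seeded, and choose the better base.

Dividing 200 million by that yield gives the erythroblasts required, before allowing for purification losses. Our expansion records convert this into buffy coats, and seeding density plus two feeds gives the medium volume.

The evidence for HPLM comes from a single laboratory, so the final budget will use our pilot values. I cannot assume savings during expansion or in a bioreactor. I should also tell the proteomics group that these cells' deformability, oxygen binding and survival in vivo are untested.

On Friday I will request the pilot supplies and mark the IMDM estimate as provisional and probably too high.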